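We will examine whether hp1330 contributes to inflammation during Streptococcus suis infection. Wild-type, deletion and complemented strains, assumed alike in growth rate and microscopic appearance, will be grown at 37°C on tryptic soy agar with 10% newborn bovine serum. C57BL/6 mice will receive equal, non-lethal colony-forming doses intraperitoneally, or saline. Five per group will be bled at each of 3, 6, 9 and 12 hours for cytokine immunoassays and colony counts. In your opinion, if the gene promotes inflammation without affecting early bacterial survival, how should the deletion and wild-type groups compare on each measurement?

Let's follow the bacteria from plate to mouse and back. We set the dose and measure survival in colony-forming units, and a streptococcal chain gives one colony however many cells it contains. If the deletion changed chain length, equal doses would deliver unequal bacterial mass, which could alter cytokines while counts looked matched. That would need a substantial, consistent difference, and our strains are taken to look alike and grow alike. Chains could change inside the mouse, but nothing here points to that happening in just one strain.

Next we ask what else the agar and serum do. Scraping plates can carry over bovine proteins, medium components and traces of endotoxin, which the saline group won't receive. These could add some inflammation, but all three strains share the same medium and handling. To mislead us, carryover would have to differ by strain or swamp the response to the live bacteria, and neither is likely with ordinary washing in endotoxin-free saline. The injection and bleeding are also shared, with saline mice showing their contribution.

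That leaves the relationship between burden and response. Fewer bacteria would usually mean less cytokine, but our premise is that early survival is unchanged. Weaker inflammation might eventually affect clearance, and the counts at each time let us see whether that has begun.

So we expect similar blood colony counts in the deletion and wild-type groups at 3, 6, 9 and 12 hours, with lower pro-inflammatory cytokines, such as TNF-α, IL-6, IL-1β and MCP-1, in the deletion group. The gap should be clearest around each cytokine's peak, generally earlier for TNF-α, and may narrow as levels fall. Deletion mice should still exceed saline controls because other bacterial components remain inflammatory, and complementation should restore roughly wild-type levels. That pattern would support a contribution of hp1330 to inflammation independent of bacterial load.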